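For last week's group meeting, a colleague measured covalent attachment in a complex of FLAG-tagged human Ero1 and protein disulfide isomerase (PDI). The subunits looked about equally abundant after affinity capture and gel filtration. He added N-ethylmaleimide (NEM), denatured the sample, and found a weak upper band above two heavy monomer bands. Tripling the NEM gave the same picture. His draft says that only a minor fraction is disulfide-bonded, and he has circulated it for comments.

The draft's conclusion does not yet follow, because a mostly bonded complex can produce this same gel. PDI's resolving cysteine apparently remains out of NEM's reach until the protein unfolds, then breaks the intermolecular bond before it can be capped. The shortfall can be severalfold. Tripling the reagent does not test for this, since an inaccessible thiol escapes at either dose.

He should first quantify the molar ratio of the purified subunits under reducing conditions. He should then standardize the trapping at 20 mM NEM for 10 minutes at room temperature, followed by 5 minutes at 95°C in nonreducing SDS buffer. Using identical loads, the apparent bonded share is 1 − (Ero1 monomer without reductant ÷ Ero1 monomer with reductant). A value well short of the associated share is the warning sign.

The essential addition is a parallel preparation with PDI's Cys400 changed to alanine. If linkage climbs sharply, that residue is implicated. Another isomerase that does not co-purify can be co-expressed if Ero1 needs help folding. He should examine the other active site in a separate construct and accept only a complex that runs where the original does, because the wrong substitution can trap an unnatural product.

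Next he should replace the Ero1 cysteine thought to make the link. If the protein is stable yet PDI no longer accompanies it, the disulfide probably holds them together.

Until the constructs arrive, he can acid-quench before alkylating under denaturing conditions, or heat immediately in SDS buffer with 50 mM NEM. Neither has been established as quantitative, so another weak band would settle nothing.

The revision should list the stoichiometry, the wild-type lower bound and the mutant fraction, noting that the mutant may lock in a short-lived bond. He should describe burial as an inference and avoid borrowing a correction factor, as few complexes have been examined.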